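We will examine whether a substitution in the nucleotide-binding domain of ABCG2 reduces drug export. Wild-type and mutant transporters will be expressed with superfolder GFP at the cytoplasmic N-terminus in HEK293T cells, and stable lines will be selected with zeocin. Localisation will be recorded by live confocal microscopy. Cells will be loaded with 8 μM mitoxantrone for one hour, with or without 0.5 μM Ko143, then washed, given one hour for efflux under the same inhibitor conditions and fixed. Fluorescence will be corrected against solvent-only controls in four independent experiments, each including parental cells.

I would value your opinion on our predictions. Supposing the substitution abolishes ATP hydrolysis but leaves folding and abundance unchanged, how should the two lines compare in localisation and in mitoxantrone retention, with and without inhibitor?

I start with what the signal represents: mitoxantrone left in the cell after uptake, binding and export. Its far-red fluorescence is well separated from GFP, and solvent controls remove autofluorescence. Drug bound to DNA or lost during fixation could narrow the differences, but an active pump also limits accumulation throughout loading, so the contrast should survive.

Could the bulky GFP itself impair trafficking or pumping? It sits near the nucleotide-binding domain, but ABCG2 generally tolerates N-terminal fluorescent tags, and both constructs carry the same one. To spoil the comparison, it would have to nearly disable the wild type. That is unlikely, and I would see it as intracellular GFP or as wild-type cells retaining as much drug as parental cells.

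What would I see with no mutant activity at all? Passive loss and endogenous export would continue, so the baseline is the parental line. HEK293T cells have little endogenous ABCG2, and 0.5 μM Ko143 is enough to inhibit the introduced transporter with reasonable selectivity.

I therefore expect both proteins mainly at the plasma membrane, since delivery depends on folding and does not require hydrolysis. Without inhibitor, wild-type cells should retain markedly less mitoxantrone, while mutant cells should resemble parental cells. Ko143 should raise wild-type retention to roughly the parental level and have little or no effect on the mutant, so all three lines converge. That pattern would support a correctly localised but inactive transporter.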